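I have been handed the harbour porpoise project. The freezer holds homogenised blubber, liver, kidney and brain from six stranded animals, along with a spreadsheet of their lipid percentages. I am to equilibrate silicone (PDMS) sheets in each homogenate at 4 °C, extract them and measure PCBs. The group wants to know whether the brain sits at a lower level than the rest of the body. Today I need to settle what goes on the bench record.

I should weigh every sheet before and after exposure and correct it by its own gain. Silicone absorbs lipid, and the PCBs in that lipid end up in my extract.

Could the spreadsheet save me the work? No, because uptake differs between organs without following their fat content. I expect roughly 0.3% in brain and 0.6% in the leaner kidney, so scaling by lipid would rank them backwards. One shared factor would miss the difference too.

I will take the clean, dry mass m on the microbalance. After exposure I will wipe, rinse briefly with water, dry and reweigh, giving f = gain/m. Then C = A/[m(1 + Kf)], where A is the blank-corrected PCB amount and K is the congener's lipid/PDMS partition coefficient, or roughly 23 if unknown.

Otherwise brain would read about 7% high, kidney 15%, and liver or blubber perhaps 30%, which could mimic a protected brain. Those expectations rest on little evidence, so I will run replicates and blanks and compare organs within each porpoise, corrected and uncorrected.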